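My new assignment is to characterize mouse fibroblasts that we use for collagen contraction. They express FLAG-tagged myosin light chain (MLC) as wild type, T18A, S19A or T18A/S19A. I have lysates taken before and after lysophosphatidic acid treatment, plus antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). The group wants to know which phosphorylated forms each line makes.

The lane to think hardest about is S19A. Its T18 remains available to Rho-kinase, and on a membrane #3674 recognizes that singly phosphorylated mutant. My prediction is therefore signal from wild type and S19A, with nothing from T18A or the double mutant. Calling every band di-phosphorylated would credit S19A with a phosphate it cannot carry.

I will first blot all four lines and a vector control with the three antibodies. The pS19 antibody should pick out wild type and T18A. Since ordinary gels leave the forms together, I will also run 10% gels with 30 μM Phos-tag and 60 μM MnCl2, washing with EDTA before transfer. Against FLAG-tagged wild type, the S19A signal should align with the middle of three bands. Each form's share is its total-MLC density divided by the sum of all three.

I cannot borrow validation from native lysates or cell staining, where this antibody can appear to require both phosphates. The pattern also comes from pig endothelium, so these blots must establish whether my fibroblasts phosphorylate T18 enough to show it.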